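Read hastily, equal aggregate sizes in two yeast strains say that a prion mutation does nothing. But the tagged fragment used to follow those aggregates can itself abolish the difference, possibly by recruiting proteins that help split them.

Now consider endothelial cells. An antibody that marks their secreted cargo also traps it. Combined with an actin-disrupting drug, it makes granules fuse together far more often, and you blame the drug alone. In both cases the reporter changes the comparison.

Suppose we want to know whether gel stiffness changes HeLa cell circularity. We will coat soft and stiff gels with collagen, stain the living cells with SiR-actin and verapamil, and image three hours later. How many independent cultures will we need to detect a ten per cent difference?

Before calculating, notice that our reporter grips the structure that responds to stiffness. Replication reduces noise, but preserves any bias built into every sample. Like the fragment or antibody, the stain could shrink or inflate the difference. Blebs lengthen outlines, so circularity should read low, perhaps unequally on the two gels.

SiR-actin with verapamil can make HeLa cells bleb within an hour. Alone, even 100 nM can cause blebs and aggregates in six hours, probably by stabilising filaments. So use the weaker-binding SiR-XActin at 0.5–1 µM, two hours ahead, without verapamil or washing. Check shapes against solvent-only cells in transmitted light on both gels, and calculate your replicates from the variation between cultures in that pilot.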